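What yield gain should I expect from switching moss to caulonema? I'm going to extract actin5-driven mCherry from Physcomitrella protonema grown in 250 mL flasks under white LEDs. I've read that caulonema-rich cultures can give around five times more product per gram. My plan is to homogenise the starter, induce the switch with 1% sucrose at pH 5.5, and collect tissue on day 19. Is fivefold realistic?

Best answer: Check how that gain is obtained before borrowing it. A benefit that accompanies a change in cell type may belong to the inducing treatment, and needn't carry over to another inducer.

The fivefold figure applies to auxin, at about one week. Sucrose also gives caulonema, but has the opposite effect on product, for reasons nobody has identified. Your flasks may seem normal on day 7 and contain little or no mCherry by day 19. Glucose at 1% likewise loses most of the product and doesn't make up for it in growth.

Skip the sugar and grow in Knop with microelements and 1 g/L MES at pH 5.5. Compare at least three untreated flasks with three given the auxin 1-naphthaleneacetic acid at 10 µM. Measure mCherry and fresh weight from the first week through day 19, since auxin can reduce biomass, and harvest when total mCherry peaks.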